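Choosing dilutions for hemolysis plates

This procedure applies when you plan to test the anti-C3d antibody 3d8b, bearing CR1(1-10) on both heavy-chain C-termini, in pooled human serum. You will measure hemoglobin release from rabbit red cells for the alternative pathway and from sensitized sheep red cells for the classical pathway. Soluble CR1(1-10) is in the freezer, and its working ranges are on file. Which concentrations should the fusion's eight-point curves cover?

Halving the monomer's range is customary, but it underestimates alternative-pathway potency. In human serum, these fusions gain roughly 6- to 12-fold per mole there, while inhibiting the classical pathway potently without that large gain.

1. Titrate both proteins broadly in both pathways, matching serum within each so that the curves are comparable.
2. Divide monomer IC50 by fusion IC50, using intact-protein molarity, and compare pathways, because one ratio cannot represent both.
3. To center each curve, first try dividing each pathway's monomer range by its own ratio.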